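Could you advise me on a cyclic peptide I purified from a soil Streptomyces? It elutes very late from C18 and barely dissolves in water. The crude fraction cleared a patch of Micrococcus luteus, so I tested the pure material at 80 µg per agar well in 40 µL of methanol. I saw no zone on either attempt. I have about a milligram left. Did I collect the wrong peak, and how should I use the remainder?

Most people would load more, but I would dilute first. Peptides like yours can inhibit well at a low dose yet leave no zone tenfold higher, even though poor solubility predicts a plateau. This is sparsely documented, so test it directly.

Put 0.08, 0.8, 8 and 80 µg from one stock on the same lawn, each in 40 µL, with a methanol control. If only dilutions inhibit, your peak is active, and neither degradation nor an insensitive lawn explains the blanks. Then halve and double from the best dose until you find where activity ends on each side.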